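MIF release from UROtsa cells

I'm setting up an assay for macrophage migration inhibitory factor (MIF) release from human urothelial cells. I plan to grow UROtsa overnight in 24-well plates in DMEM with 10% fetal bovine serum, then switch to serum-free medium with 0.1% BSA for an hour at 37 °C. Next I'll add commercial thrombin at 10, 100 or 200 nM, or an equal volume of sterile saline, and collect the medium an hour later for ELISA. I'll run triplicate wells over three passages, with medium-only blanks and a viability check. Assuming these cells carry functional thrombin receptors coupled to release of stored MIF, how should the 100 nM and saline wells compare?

Because MIF is stored preformed in the cytoplasm, an hour is enough for release without new synthesis. Thrombin at 100 nM is well above what PAR1 needs and should also engage PAR4 if present. Switching to BSA removes most of the serum antithrombin and other inhibitors, so the enzyme should remain active.

One concern is background. These cells can release MIF constitutively, and the medium change may damage a few. Unless you replace the medium again at dosing, both groups will contain two hours of basal release against one hour of stimulation. This reduces the fold change, but would hide the response only if basal release greatly exceeded evoked release. That seems unlikely in a gently handled, healthy monolayer with the coupling you assume.

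The other concern is leakage masquerading as secretion, since lysis of even a small fraction of cells can supply appreciable MIF. However, an hour of thrombin at this concentration is much more likely to cause signalling and some shape change than membrane rupture, and handling damage should be shared by the saline wells. Your viability check addresses this, especially if it measures LDH in the same medium. Spin the samples briefly to remove any detached cells.

The 100 nM wells should contain clearly more MIF than the saline wells, which should themselves read above the medium-only blanks. The exact fold increase will depend on basal release, and 200 nM may add little more if the response has saturated.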